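A hasty reader of a gas chromatogram might decide that the enzyme HMGR boosts production of taxadiene, a drug precursor, in engineered leaves. In fact, it raises a native compound with nearly the same retention time and the same main ions. Other ions in the full spectrum distinguish them.

A gel can mislead similarly. In purified reactions, LC3B protein attached to lipid forms a fast band, but a soluble intermediate can join it and swell the apparent yield. Pelleting the membranes separates the two. In each case, an impostor matches the target in one property and is exposed by another.

**Exercise**

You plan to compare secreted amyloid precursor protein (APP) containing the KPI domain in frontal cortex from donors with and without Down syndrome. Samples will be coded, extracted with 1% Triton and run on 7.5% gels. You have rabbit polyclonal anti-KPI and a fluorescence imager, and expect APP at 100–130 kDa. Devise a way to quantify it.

**Solution**

The size range corresponds to the retention time, and KPI staining to the shared ions. Neither is unique to secreted APP. An extra band near 100 kDa, possibly immature APP or APLP2, can stain too, as can full-length APP. Counting everything would inflate the values and could mask or mimic a group difference. Pelleting won't help after detergent, so the distinguishing property must be the cleaved end.

Co-probe pooled extract with mouse cleavage-specific anti-sAPPα, and run anti-sAPPβ in neighbouring lanes. Neither recognises the extra band. Locate the KPI band overlapping the upper sAPPα band, since the lower sAPPα band comes from APP695, which lacks KPI. Draw a tight, fixed-size box whose bottom edge lies at the intensity minimum above the 100 kDa band. Report this as APP-KPI immunoreactivity, because uncleaved protein may remain within it. For secreted forms, quantify each cleavage-specific antibody's upper band.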